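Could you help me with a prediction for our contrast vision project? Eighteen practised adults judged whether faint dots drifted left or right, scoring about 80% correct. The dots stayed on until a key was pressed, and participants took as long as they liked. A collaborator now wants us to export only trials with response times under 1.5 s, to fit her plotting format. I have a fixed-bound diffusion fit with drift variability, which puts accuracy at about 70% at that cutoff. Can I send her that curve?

Yes, provided it passes the ordinary fit checks. Truncating the prediction is appropriate here.

A cutoff needs different treatment when participants experience it as a deadline and learn its timing. They may then accept less and less evidence as it approaches, leaving their last responses near chance. Findings on that differ between labs, so you would need to check it in any timed version. Your participants, however, had unlimited time. A limit imposed during export cannot have influenced their decisions.

1. Fit the model to the full dataset, including responses slower than 1.5 s, and keep drift variability.
2. Simulate trials from each participant's parameters.
3. Apply the same export filter to real and simulated trials.
4. Compare accuracy in matching response time bins, the time distributions for correct and error responses, and the fraction excluded.

If these agree, send the curve, with no adjustment towards 50% at its end. Tell your collaborator how many trials were removed, and label them as slow responses so that she does not mistake them for omissions.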